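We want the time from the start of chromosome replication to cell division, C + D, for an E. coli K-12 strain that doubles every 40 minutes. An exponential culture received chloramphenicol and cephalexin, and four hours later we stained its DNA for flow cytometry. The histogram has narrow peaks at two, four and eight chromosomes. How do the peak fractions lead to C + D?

The use of chloramphenicol matters here, because the calculation needs origins per cell at drug addition.

Origins fire C + D minutes before the corresponding division. With doubling time τ, mean origin number is therefore O = 2^((C + D)/τ), so C + D = τ log₂ O.

If initiation and division stop promptly and forks finish, each origin becomes one chromosome. Then O = Σ n·f(n), where f(n) is the fraction of cells with n chromosomes.

Chloramphenicol stops translation almost immediately, but permits initiation for longer than rifampicin. The extra rounds finish too, leaving narrow peaks with an inflated mean, bO. Your answer gains τ log₂ b. An excess of roughly a quarter would add about 13 minutes, so your present data give only an upper bound.

Repeat with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours, confirm stable, discrete peaks, and use that mean. Findings differ between laboratories, so check b by giving half the same culture chloramphenicol (200 µg/ml) plus cephalexin and dividing its mean by the rifampicin mean.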